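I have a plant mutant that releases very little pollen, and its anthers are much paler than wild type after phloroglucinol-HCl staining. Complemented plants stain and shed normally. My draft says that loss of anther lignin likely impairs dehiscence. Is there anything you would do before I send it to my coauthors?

Your draft could blame closed anthers for what is really dead pollen. Phloroglucinol mainly reports coniferaldehyde residues, so pale anthers may keep their lignin autofluorescence and open normally. Complementation can restore two independent traits.

Compare at least three plants per genotype, sectioning anthers through flower opening and applying Alexander stain to intact ones. Closed or late-opening anthers holding purple grains support failed dehiscence. Normal opening with green, collapsed grains means abortion. Until then, drop "likely impairs dehiscence" and call the cause undetermined.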